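Can a bacterium appear to gain genes without gaining any? In ancient dental plaque, DNA from an overlooked sister species gets assigned to a familiar gum bacterium. The sister lacks certain virulence genes and features more in older samples, so those genes look newly acquired.

Now take fruit flies. In developing wings, certain slow-growing cells cover less ground in males than in females, and nobody knows why. Collect extra females in your treated group and the treatment seems to rescue those cells. Both comparisons have changed their membership.

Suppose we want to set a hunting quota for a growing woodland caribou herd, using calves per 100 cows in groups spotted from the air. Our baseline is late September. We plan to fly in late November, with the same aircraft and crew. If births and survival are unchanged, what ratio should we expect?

Again we measure whoever turns up, so the answer will lean toward whoever has become easier to find. Mothers and calfless cows correspond to our two species, or our two sexes.

You might predict a fall, since calves die. Yet observed ratios can rise through autumn, possibly because mothers rejoin visible groups later. Evidence from just one region suggests nearly twenty extra calves per 100 cows over two months in a growing herd. We could authorise too much hunting.

So never assume that flying later errs safely. Regress historical ratios on day and year, separately for growth and decline. Subtract sixty times the daily slope from November's ratio, repeat at both confidence limits, and include sampling error. If those could explain the gain, report that improvement is not established.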